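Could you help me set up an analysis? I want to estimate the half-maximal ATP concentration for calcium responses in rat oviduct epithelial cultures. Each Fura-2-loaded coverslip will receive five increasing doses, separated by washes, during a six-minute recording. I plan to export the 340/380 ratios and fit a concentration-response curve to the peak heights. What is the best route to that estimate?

Secure the peak heights first. These cells' ratio can drift as the two channels decline unequally, so a single baseline could bend your curve. Record six minutes without ATP and inspect it with and without background subtraction. If meaningful drift survives, try fitting D(t) = a·exp(−bt) to pre-dose whole-field ratios only, covering at least 10 seconds. That same window must predict the rest of the ATP-free recording. If it does, measure peaks from R(t)·D(0)/D(t), where R is the ratio. If it fails, track down the drift before fitting your dose curve.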